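Dear colleague,

Anyone sorting microglia, the brain's immune cells, would assume that activated ones keep their identifying protein, CD11b. Yet after developmental loss of the actin regulator Arp2/3, some lose much of it, for unknown reasons. Ordinary sorting risks discarding the most altered cells.

Blood analysers can stumble similarly. Some recognise neutrophils by an enzyme that the cells release during isolation, so depleted neutrophils get recorded as monocytes. In both cases, disturbed cells lose their identification.

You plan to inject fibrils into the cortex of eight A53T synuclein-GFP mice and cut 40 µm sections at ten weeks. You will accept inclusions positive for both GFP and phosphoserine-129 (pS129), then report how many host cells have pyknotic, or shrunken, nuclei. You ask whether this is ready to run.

Not quite, because you admit cells by a label and then ask how damaged they are. Whenever labelling fails in damaged cells, the remainder look too healthy. Your CD11b is pS129. A small subset of inclusions lacks it, often beside pyknotic nuclei, so you would undercount death. Unlike the neutrophils' loss, this absence is unexplained.

Hide the pS129 channel and call inclusions by intense, compact or flame-shaped GFP, with thresholds from unseeded transgenic mice. Assign each to its nucleus, then score pyknosis and pS129, keeping the negatives. Stain GFAP and NeuN on adjacent sections and report cell types separately, since by ten weeks long-lived astrocytes can hold most inclusions and conceal heavy neuronal loss.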